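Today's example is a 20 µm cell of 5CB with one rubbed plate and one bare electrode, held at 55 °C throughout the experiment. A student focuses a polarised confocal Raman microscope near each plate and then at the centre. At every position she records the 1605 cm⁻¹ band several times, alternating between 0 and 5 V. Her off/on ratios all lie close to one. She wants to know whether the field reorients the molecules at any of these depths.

Before we read those ratios, ask whether the voltage could have changed the way the microscope sees the sample. In a nematic cell it can. The molecules turn collectively, the light meets a different refractive index, and the focal volume shifts and distorts. The signal then changes by a depth-dependent factor, and we have to divide each spectrum by a polarisation-insensitive band, 625 cm⁻¹ for 5CB, before comparing positions.

Now look at her temperature. 5CB becomes an isotropic liquid at about 35 °C, and she is twenty degrees above that. There is no bulk director to switch, and five volts across this gap has a negligible effect on the index. Her focal volume is therefore the same with the field off and on. Deeper positions may still give less signal, but that loss is identical in both measurements and cancels. She can use her ratios as they stand.

So we proceed in the ordinary way. First, subtract the baseline and integrate the 1605 cm⁻¹ band over the same limits in every spectrum. Second, divide each field-off area by the field-on area recorded next to it, keeping the exposure and laser power equal. Her alternating sequence helps here, because it limits the effect of slow drift. Third, average the ratios at each depth and estimate the standard error from the repeats. Finally, compare each average with one, and compare the three positions with each other.

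If they all agree with one within their uncertainty, she should report no detectable reorientation at any of the three depths. That is what we expect of an isotropic liquid in such a modest field, and it requires no further correction. Her statement applies at the resolution of her microscope, so it says nothing about a molecularly thin ordered film on the rubbed plate.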